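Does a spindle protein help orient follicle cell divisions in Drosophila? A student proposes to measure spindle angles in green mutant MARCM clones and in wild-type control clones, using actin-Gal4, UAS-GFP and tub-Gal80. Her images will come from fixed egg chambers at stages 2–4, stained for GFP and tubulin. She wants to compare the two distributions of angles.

Start with how the label arises. Gal80 blocks Gal4, keeping GFP off. Mitotic recombination can produce a daughter that inherits two mutant alleles and no Gal80 gene. Once its remaining Gal80 protein is gone, that cell and its descendants turn green.

Now let M be the number of green mutant cells and L the number of non-mutant cells that are green anyway. The mutant share of the sample is M/(M + L). If the non-mutant cells behave normally, the measured shift in mean angle equals the true shift multiplied by that fraction. A substantial L therefore weakens the apparent phenotype.

When is L a concern? In one set of actin-Gal4/tub-Gal80 stocks, apparently leaky follicle cell GFP appears from stage 6 onward. Scoring those stages by GFP calls for dark, matched controls lacking FLP.

Her chambers are at stages 2–4, before that onset, whatever causes it. Although early stages are not proven perfectly leak-free, they are the accepted working range, and she already includes control clones. She should count the green cells in her mutant cross as mutant and compare the angles as proposed.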